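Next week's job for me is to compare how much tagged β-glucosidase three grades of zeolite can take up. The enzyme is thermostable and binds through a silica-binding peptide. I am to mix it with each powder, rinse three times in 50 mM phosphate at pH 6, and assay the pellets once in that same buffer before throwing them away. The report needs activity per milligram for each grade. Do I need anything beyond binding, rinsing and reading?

These particles only ever meet pH 6 phosphate, and the peptide withstands that without help. If I needed lasting attachment, I would remember that brief, cold 0.5% glutaraldehyde leaves about half the enzyme removable, so I would start at 10% and verify with betaine. Here the enzyme only has to survive the rinses, and peptide binding is exactly what I am comparing. Crosslinking would add nothing useful. I will bind, rinse, assay the pellets and report activity per milligram as planned.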